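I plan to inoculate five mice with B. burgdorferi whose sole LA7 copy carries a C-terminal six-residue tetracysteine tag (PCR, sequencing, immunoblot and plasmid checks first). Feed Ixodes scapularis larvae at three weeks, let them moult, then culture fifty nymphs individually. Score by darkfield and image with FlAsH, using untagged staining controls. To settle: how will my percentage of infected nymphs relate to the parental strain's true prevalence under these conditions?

My first question is whether the tagged strain is a fair stand-in for its parent. LA7 is a lipoprotein that contributes to survival in ticks, and there is no untagged copy to compensate if the tag damages it. However, six residues are a very small addition, and the C-terminus is at the opposite end of the sequence from the export and lipidation signals. The immunoblot should reveal substantial destabilisation, while the plasmid checks cover a likelier cause of lost infectivity after transformation. Neither proves normal function, but prevalence is a forgiving readout. An infected nymph typically carries roughly hundreds to thousands of spirochaetes, so even a severalfold reduction would leave most cultures positive. The tag would have to prevent acquisition or cause clearance in an appreciable share of ticks, which seems unlikely.

Next I consider whether scoring could miss infections. FlAsH needs reduced cysteines and can give weak signal or background, but darkfield detection of motile spirochaetes does not depend on it. Culture also amplifies small numbers. Provided darkfield determines positivity, negatives are held for several weeks and contaminated cultures are treated as unreadable, I expect little undercounting.

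Finally, the fifty nymphs share five hosts, so one uninfected mouse could lower the pooled figure by roughly twenty percentage points. I would confirm infection in each mouse and keep its ticks identifiable. Even with independent ticks, 45 positives out of 50 would give a 95% interval of roughly 79% to 96%, probably wider than any effect of the tag.

If the strain passes your checks, I expect your percentage to approximate the parental strain's true prevalence under these conditions, within sampling error and without an appreciable downward shift from the tag. I would report it as measured in the tagged strain, since formally demonstrating equivalence would require a parental group taken through the same cycle.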